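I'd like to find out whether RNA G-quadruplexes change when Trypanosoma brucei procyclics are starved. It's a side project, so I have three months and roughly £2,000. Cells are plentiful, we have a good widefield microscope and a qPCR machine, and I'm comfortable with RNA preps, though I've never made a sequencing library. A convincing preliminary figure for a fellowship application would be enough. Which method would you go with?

I'd use QUMA-1 staining of fixed cells and measure fluorescence per cell. It suits your microscope and budget, whereas sequencing would probably consume all three months. Allow a few weeks to validate it in trypanosomes.

Compare fed cells with two hours in PBS, plus a refed sample, checking motility at harvest. Fix in suspension with 4% formaldehyde for 15 minutes, settle on poly-L-lysine and permeabilise with 0.1% Triton for five minutes. Start at 1 µM dye, add DAPI and image at fixed exposure. Measure at least 100 cells per condition in three independent experiments, using experiment means for statistics.

Controls will make it convincing. Include unstained, RNase A and DNase treated cells, plus competition with a quadruplex ligand such as pyridostatin. Stain parallel samples for total RNA, because starvation lowers mRNA levels and gathers transcripts into granules, so brighter foci alone needn't mean more folding.

If the dye disappoints, try BG4 immunofluorescence with the same nuclease controls. If you have candidate transcripts, reverse transcription in potassium versus lithium followed by qPCR is a cheap second panel, although it shows only their capacity to fold in vitro.

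For the fellowship, show representative images, the quantification and the RNase control, and propose sequencing as the funded next step.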